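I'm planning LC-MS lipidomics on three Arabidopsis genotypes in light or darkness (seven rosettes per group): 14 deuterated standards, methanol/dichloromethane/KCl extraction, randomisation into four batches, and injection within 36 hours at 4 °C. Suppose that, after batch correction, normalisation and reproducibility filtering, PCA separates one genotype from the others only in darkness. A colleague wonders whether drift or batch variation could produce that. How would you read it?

LC-MS response drifts as the source gets dirty and the column ages, and it can shift between batches. These changes follow when a sample is extracted and injected, regardless of its genotype or light treatment. Randomisation spreads them across your six groups, while the deuterated standards, batch correction and reproducibility filter reduce what remains. Up to 36 hours at 4 °C is a modest wait for most extracted lipids, and all groups share it.

For drift or batch to create your pattern, the seven darkened rosettes of one genotype would have to cluster in one batch or stretch of the run, apart from the other 35 samples. That is very unlikely after randomisation into four batches. Residual technical variation would mainly add scatter and blur a separation.

I would therefore read this as a biological result: that genotype's lipids respond differently to darkness. Use the loadings to see which lipid classes drive the separation, then quantify the genotype-by-treatment interaction for each lipid with false discovery rate control.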